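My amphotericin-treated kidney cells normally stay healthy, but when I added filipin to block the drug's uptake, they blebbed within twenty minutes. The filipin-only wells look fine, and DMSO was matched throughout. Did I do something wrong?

Your technique is probably fine, and the combination is the likely problem. Filipin and amphotericin B are both polyenes that bind membrane sterols and make membranes leaky. Cells can tolerate each alone yet be overwhelmed by both, so healthy filipin-only wells don't rule this out. Blebbing within twenty minutes fits direct membrane injury.

Filipin is also a poor test of uptake here, because amphotericin can act at the plasma membrane without entering the cell. Nystatin is another polyene, and methyl-beta-cyclodextrin removes the cholesterol that amphotericin binds, so neither is a clean substitute.

To confirm, run a small grid with each compound at zero, a quarter, half and all of its current dose. Keep serum constant, include propidium iodide, and image every five to ten minutes for an hour. Early dye entry only in the combinations supports membrane damage, though ion leaks can cause swelling before dye gets in. If you switched to serum-free medium for the filipin step, test amphotericin alone in that too, since less serum leaves more drug free.

Damage could hide a real block, so measure uptake only at doses where the combination adds no blebbing or dye entry. Try lowering the amphotericin first, and drop filipin if no dose is usable.

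To ask whether endocytosis matters, try caveolin-1 knockdown for caveolae, or clathrin knockdown for comparison, with a known cargo to verify the block and the same damage check. Bear in mind that amphotericin measured in washed cells still includes drug bound to the surface.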